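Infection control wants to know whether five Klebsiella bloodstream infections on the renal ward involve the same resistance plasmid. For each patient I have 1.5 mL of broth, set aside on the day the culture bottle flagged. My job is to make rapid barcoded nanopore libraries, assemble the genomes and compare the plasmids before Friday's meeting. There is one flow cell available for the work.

Comparing plasmids takes deep coverage, so my pores must survive overnight. Culture has already made this DNA mostly bacterial. Host depletion would offer only about 1.6-fold more bacterial data, and it can leave impure extracts that ruin the flow cell. I will put untreated broth straight into the BiOstic Bacteremia kit, which removes inhibitors. Any extract with A260/230 below 2.2 gets a 1.8× AMPure XP cleanup and stays out of the pool if it still falls short. I will discard human reads computationally before assembling.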